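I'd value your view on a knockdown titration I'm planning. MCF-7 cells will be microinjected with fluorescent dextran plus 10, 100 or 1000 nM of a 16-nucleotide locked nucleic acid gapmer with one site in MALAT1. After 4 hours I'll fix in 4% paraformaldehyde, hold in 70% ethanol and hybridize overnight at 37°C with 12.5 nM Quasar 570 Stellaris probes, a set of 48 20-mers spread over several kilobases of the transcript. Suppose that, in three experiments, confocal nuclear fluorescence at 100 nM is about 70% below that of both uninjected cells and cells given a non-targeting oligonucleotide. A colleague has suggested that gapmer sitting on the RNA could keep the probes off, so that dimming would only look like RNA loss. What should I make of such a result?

Your colleague's mechanism is physically reasonable, because a locked nucleic acid gapmer binds tightly enough that it could stay on its site through fixation and hybridization. The question is how much signal it could hide. A single 16-nucleotide footprint can overlap at most two of your non-overlapping 20-mers, and may overlap none. Even with every transcript occupied, you would lose about 4% of the signal if the probes contribute equally. A 70% fall would require blocking roughly 34 of the 48. Unequal probe brightness or local refolding could add a little, but would not plausibly bridge that gap over several kilobases. Free gapmer should not soak up the probes either, since both are antisense to MALAT1.

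I also considered whether injection stress or the oligonucleotide chemistry could lower nuclear MALAT1 regardless of sequence. Your non-targeting control addresses that, provided it has matching chemistry and is injected at the same dose. The reduction is the same against that control as against uninjected cells, so these effects appear small. Four hours is also a reasonable interval, because injected gapmers reach the nucleus within minutes, where RNase H1 can cleave the target and exonucleases can clear the pieces. Any lingering fragments would still bind probes, making you underestimate cleavage.

I would read the result as real, sequence-dependent loss of roughly 70% of nuclear MALAT1 at an injected concentration of 100 nM, taking the intensities as background-subtracted. Probe masking is far too small to explain it, and you can run the titration as planned. To answer your colleague, align the gapmer site with the probe sequences and state whether it overlaps zero, one or two of the 48.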